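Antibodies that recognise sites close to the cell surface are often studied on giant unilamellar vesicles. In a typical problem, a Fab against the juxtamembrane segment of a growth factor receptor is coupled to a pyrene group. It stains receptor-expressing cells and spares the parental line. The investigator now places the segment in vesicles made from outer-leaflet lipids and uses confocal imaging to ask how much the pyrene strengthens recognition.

A faithful lipid composition does not make a faithful cell surface. Such conjugates may bind naked vesicles that contain no antigen, inflating the apparent improvement. Tight packing offers no assurance: cholesterol and phosphatidylethanolamine promote this binding, probably because their small headgroups leave hydrophobic sites accessible. On cells, the glycocalyx is thought to block the approach.

The remedy is a polymer layer. A useful first formulation is 38.8 mol% each of POPC and cholesterol, 19.4 mol% sphingomyelin and 3 mol% DSPE-PEG2000. Vary the PEG-lipid between 0 and 5 mol% in peptide-free vesicles, and divide equatorial rim intensity by background for at least 20 vesicles at each level. Select the minimum that makes the conjugate indistinguishable from unmodified Fab.

Next, introduce one epitope peptide per 250 lipids before electroformation. Signal should appear with this peptide and vanish when its critical residues are changed to alanine. These quantities derive from just one Fab with two modifications, and recovering cellular specificity does not guarantee cellular affinity.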